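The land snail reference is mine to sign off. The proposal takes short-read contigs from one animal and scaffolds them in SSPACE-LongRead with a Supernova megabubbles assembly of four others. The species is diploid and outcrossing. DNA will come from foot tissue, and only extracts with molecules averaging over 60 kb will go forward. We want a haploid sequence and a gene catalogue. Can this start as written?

Anyone would ask about degraded snail DNA, but the 60 kb requirement takes care of that. I'm more interested in the assumption that the second assembly supplies only order. When software can take sequence from either input, I should forecast duplication from the more redundant one, whatever its job is called.

Here that's the guide. Megabubbles keeps both haplotypes wherever they're phased, so an outcrossing snail's alleles could be laid down as different loci. Four donors probably aggravate it. Our sequence would be too long, and our catalogue would suggest gene families that had grown when they hadn't. Weevil scaffolds made this way can have most of their complete BUSCOs duplicated, even from clean contigs. For snails that's a suspicion, which BUSCO on the contigs, guide and output would test.

I'll amend the proposal before any library is made, since I don't know that re-exporting pooled data would rescue it. We'll make linked reads from one snail, export with pseudohap2, and carry just one file forward. I won't call that file nonredundant until I've looked at duplicated BUSCOs, searched for half-depth regions, and compared its length, leaving out scaffolds under 250 bp, with the same snail's k-mer estimate. If those point to retained alleles, it goes through Purge Haplotigs and all three checks again before it guides anything.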